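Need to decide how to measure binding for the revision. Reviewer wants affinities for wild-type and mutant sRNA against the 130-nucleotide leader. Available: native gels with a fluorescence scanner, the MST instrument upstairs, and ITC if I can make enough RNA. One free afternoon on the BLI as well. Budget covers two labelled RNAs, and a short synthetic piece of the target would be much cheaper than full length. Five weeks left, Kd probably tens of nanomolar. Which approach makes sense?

I'd use native gel shifts, with labelled full-length leader and unlabelled sRNAs. One label then covers both affinities, and gels suit tens of nanomolar. Transcribe the leader and end-label it, with Cy5 for example, keeping the second label for a compensatory leader. Skip the short piece, since it lacks structure that may set the affinity.

Hold the leader at 1 to 2 nM, checking first that your scanner sees it. Refold the RNAs separately, then mix with twelve twofold sRNA dilutions from 1 µM, going higher for the mutant. Try 20 mM Tris pH 7.5, 100 mM KCl and 5 mM magnesium chloride at growth temperature, and compare 30 minutes with two hours to confirm equilibrium. Run a cold 6% gel with magnesium in the gel and buffer.

Fit three independent titrations, using the quadratic equation if the leader concentration approaches the Kd. Report an apparent Kd, or a lower limit if the mutant never saturates. Allow two weeks for RNA and pilots and two for replicates, leaving one spare.

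If complexes smear or fall apart in the gel, take the same labelled leader to MST, adding 0.05% Tween 20 against sticking. BLI is better if the reviewer wants rates, but it needs a biotinylated RNA and one afternoon leaves no room for troubleshooting. ITC would consume far more RNA than this question warrants.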